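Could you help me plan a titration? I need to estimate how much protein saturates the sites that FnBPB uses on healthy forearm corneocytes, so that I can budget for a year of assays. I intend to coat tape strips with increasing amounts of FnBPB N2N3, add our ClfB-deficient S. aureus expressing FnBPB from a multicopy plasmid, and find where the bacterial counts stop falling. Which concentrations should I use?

Each count includes every bacterium retained on the strip, however it got there, so it need not track vacant sites. With at least one strain like yours, 6 µM FnBPB N2N3 gives no detectable drop on healthy corneocytes, and clumps are reported. A flat curve would therefore tell you nothing definite about saturation. ClfB N2N3, which shares the ligand loricrin, does lower adherence at that concentration.

Establish a working blocker before titrating. Quarter each donor's strip, leave one piece untreated, and give the others 100 µL of 6 µM FnBPB, ClfB or nonbinding ClfA N2N3 for 40 minutes at room temperature. Wash with 1 mL of PBS, dry for five minutes, add bacteria and count blind.

Keep FnBPB N2N3 only if it lowers counts without clumps while ClfA changes nothing. Otherwise, provided ClfB inhibits and ClfA does not, titrate ClfB N2N3 above and below 6 µM. Budget from any plateau you find, and call it the dose for maximal inhibition by ClfB rather than a measure of FnBPB saturation.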